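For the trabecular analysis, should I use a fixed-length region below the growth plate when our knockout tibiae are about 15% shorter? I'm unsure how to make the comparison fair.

I'd scale the region to bone length, because a fixed length reaches further towards the shaft in shorter tibiae and can understate their bone volume fraction.

1. Measure each tibia and align it along its long axis.
2. Use the same growth plate landmark throughout.
3. Scale both offset and length. For mice, start about 2 to 3% of tibial length below the plate and analyse the next 10%, checking that you clear the primary spongiosa in both genotypes.
4. Keep the threshold constant, and compare BV/TV, thickness, number and separation, since raw volumes depend on region size.

Run the fixed region as a secondary check. If the results disagree, plot BV/TV against relative distance from the plate to see whether bone is reduced or just distributed differently.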